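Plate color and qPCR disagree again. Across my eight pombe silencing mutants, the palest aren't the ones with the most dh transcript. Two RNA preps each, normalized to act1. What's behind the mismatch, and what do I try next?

Most likely both assays are right, because they measure different things. Color reflects ade6+ expression at one insertion site and saturates once cells make enough adenine. The dh signal sums many repeats and depends on RNA turnover as well as transcription, so RNAi or exosome mutants can accumulate it out of proportion to their color.

If you use otr1R::ade6+, check your native ade6 allele too. With ade6-DN/N, complete heterochromatin loss can look pink while chaperone or transcription mutants look whiter, so paler needn't mean more dh. Shades vary between labs, so compare with a clr4 deletion carrying your allele.

Growth differences come next. Slow growers develop color differently, and dh is transcribed mainly in S phase, so altered cell cycles shift its level. Compare colonies of similar size and harvest all cultures in mid-log phase. The main technical suspects are genomic DNA, which matters for a scarce multicopy transcript, and act1 varying between mutants.

First check whether your two preps rank the mutants alike, treating differences under about twofold as ties. Then measure ade6, dg and dh from the existing RNA, with no-RT controls and a second reference such as fbp1 only if glucose was tightly matched, or otherwise cdc2. Make sure the ade6 primers distinguish the reporter from the native allele. Repeat the DNase treatment if no-RT signal is within five cycles.

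If ade6 tracks color but dh doesn't, the difference is locus specific, and H3K9me2 ChIP at both sites is the next experiment. If ade6 doesn't track color either, suspect growth or pigment effects. Spot dilutions on adenine-free medium to confirm reporter expression, but rank heterochromatin loss by ChIP, since mutants that retain heterochromatin can outgrow a clr4 deletion there.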